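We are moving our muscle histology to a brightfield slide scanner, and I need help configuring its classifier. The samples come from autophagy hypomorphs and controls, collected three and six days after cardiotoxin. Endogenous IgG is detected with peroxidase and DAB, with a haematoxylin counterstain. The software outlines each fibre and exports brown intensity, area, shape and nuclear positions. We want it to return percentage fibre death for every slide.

An intensity-only classifier could declare most of a mutant section dead when much of it may survive. Such fibres can admit IgG, and even internalise dystrophin, temporarily.

Add a leaky class for brown fibres with genotype-normal size and shape, peripheral nuclei and no adjacent infiltrate. Require surrounding or invading cells for necrosis, and divide each count by total fibres.

Survival is not firmly established, so validate against matching day 6 regions. Expect unstained, full-sized fibres with peripheral nuclei after recovery, but small, centrally nucleated fibres after death, confirmed by embryonic myosin staining.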